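In mice with intact immunity and breast cancer lung metastases, a metal-free carbon monoxide (CO) prodrug can slow tumor growth without measurably raising tissue CO an hour after dosing. Treated and control lungs both read about 9 pmol/mg, so requiring a rise can reject an effective dose. Blood carboxyhemoglobin may show no clear rise either. Your best bet is to choose doses by tumor response and tolerability, which is workable, though not shown to beat other selection methods.

The likely reason is that the body's own CO, varying between mice by 1–2 pmol/mg, hides a small, brief addition. Mistimed sampling, handling losses or assay background could also be responsible.

This holds for intravenous CO-116 in C57BL/6 mice with EO771.lmb metastases, measured by headspace gas chromatography. In immunodeficient NSG mice with human tumors, expect effective doses to raise target-organ CO, so it remains useful evidence of delivery there. This isn't a like-for-like comparison, and strain, tumor or regimen could matter as much as immunity. Check before extending either pattern to other donors or inhaled CO.

If you plan to let tissue CO influence dosing, measure it during your pilot, early and at one hour, alongside a tissue-free blank and a CO-spiked homogenate. Repair the assay if either control fails, and use CO as a supporting marker only if it tracks response across doses.

1. Run a two- to four-week pilot with about six tumor-bearing mice per group, monitoring body weight. Compare each dose with its matched CO-depleted product.
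2. For this prodrug, start at 5 mg/kg intravenously three times weekly.
3. Compare schedules concurrently at equal weekly totals. In immunodeficient mice with pancreatic cancer metastases, 15 mg/kg once weekly also works. Tumors can grow faster on it than on split dosing, but baseline growth differences between separate cohorts could explain the gap.
4. Image tumor bioluminescence weekly and fit ln(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations, clustered by mouse. In immunodeficient mice, expect d near −0.05 per day for an effective regimen.
5. Set your selection rule before seeing results. First try advancing the lowest tolerated dose with a meaningful effect and a 95% confidence interval for d entirely below zero.
6. Confirm the response by histology. Reduced nuclear SP1 staining can add support, but should not determine the dose.
7. Before interpreting flat tissue CO, estimate the mice needed per group as 16×(standard deviation/difference)². Detecting 1 pmol/mg with a standard deviation of 1.5 takes about 36.

By default, advance a tolerated dose that slows tumor growth against its CO-depleted control, even when tissue CO shows no clear rise.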